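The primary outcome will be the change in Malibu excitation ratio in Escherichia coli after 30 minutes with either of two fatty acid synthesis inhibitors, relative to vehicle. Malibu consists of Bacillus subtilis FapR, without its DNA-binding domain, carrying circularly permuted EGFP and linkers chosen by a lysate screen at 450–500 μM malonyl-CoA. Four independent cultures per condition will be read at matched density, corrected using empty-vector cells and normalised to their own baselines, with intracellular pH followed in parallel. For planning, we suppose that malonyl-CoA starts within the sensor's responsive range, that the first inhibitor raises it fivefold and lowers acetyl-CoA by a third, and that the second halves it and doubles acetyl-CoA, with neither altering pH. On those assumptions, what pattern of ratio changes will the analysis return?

Acetyl-CoA moves opposite to malonyl-CoA under both treatments and is usually the larger pool, by roughly an order of magnitude, so we considered whether the sensor might follow it instead. To reverse either result, acetyl-CoA would have to occupy and activate the sensor about as effectively as malonyl-CoA at their cellular concentrations. FapR, however, recognises the malonyl group itself, pairing its terminal carboxylate with an arginine in a pocket that closes around the ligand. Acetyl-CoA and free CoA lack that carboxylate, and the repressor's normal job is to sense malonyl-CoA amid an excess of both. Malibu retains this binding domain. Removing the DNA-binding domain and choosing linkers could alter affinity and signal size, but gives little reason to expect a new ligand preference. Cross-reaction is therefore very unlikely to change the pattern.

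The 450–500 μM used in screening served to identify responsive constructs and is not a detection threshold. Since baseline malonyl-CoA is assumed to lie within the responsive range, occupancy can move in either direction. With pH unchanged and cellular background subtracted, the ratio will track that occupancy.

For each culture, we will divide the 30-minute ratio, expressed as excitation near 488 nm over excitation in the violet, by its baseline. We will then compare the four values per inhibitor with vehicle, reporting differences and confidence intervals. Because binding saturates and the unbound sensor has a ratio of its own, the changes will be smaller than fivefold and twofold. Their exact sizes depend on starting occupancy, and they will not be reported as concentration changes.

The analysis should return a ratio above vehicle for the first inhibitor and below vehicle for the second, correctly reflecting the rise and fall in malonyl-CoA.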